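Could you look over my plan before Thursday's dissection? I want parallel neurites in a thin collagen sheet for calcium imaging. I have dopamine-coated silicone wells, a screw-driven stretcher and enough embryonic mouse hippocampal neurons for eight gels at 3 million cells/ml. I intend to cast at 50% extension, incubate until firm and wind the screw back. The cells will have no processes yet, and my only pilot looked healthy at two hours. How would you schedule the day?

The usual instinct is to let collagen firm up before relaxing the silicone, but doing so can kill most embedded neurons by day 3. Having no processes does not make them safe, and a two-hour check misses the delayed loss. Moving the release earlier matters more than adjusting the extension.

Before Thursday, image labelled collagen under your casting conditions. Find the earliest release that gives good alignment after short fibrils appear, which should be near five minutes at room temperature. The latest safe time is unknown, so avoid waiting longer for convenience.

On Thursday, extend the wells by 30–40%, since further stretch adds little alignment, and leave two unstretched as controls. Load the ice-cold, neutralized mixture and start a timer. Wind back at your calibrated time, while fibrils can still turn in the fluid. Then incubate for 30 minutes at 37 °C and add medium.

On Sunday or later, compare live/dead staining and metabolic activity with the controls. Also confirm at several depths that neurites lie across the stretch axis.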